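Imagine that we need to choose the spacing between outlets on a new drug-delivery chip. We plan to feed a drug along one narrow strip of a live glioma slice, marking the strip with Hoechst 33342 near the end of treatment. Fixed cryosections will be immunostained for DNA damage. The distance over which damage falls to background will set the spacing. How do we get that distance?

Each cell's distance is |x − c|, where x is its position and c is the strip's center. Immunostaining supplies x but requires hydration, which spreads Hoechst to every nucleus and erases c. Therefore c must be recorded earlier.

Photograph each section dry, take c from the Hoechst band's midpoint, then immunostain and superimpose the images by tissue outline. The source of the spreading dye is unsettled, but this order works regardless. Since the overlay's accuracy isn't established, space the outlets with a margin beyond the measured reach of damage.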